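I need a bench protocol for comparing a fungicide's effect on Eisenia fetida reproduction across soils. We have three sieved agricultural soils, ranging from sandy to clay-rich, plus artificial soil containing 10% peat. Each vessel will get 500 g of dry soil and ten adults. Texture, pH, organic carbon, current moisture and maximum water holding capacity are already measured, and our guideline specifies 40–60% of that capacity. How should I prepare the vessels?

The decision that matters most is to bring all four soils to the same suction, expressed as pF = log10(suction in hPa). Your guideline's range fits artificial soil. Clay-rich soil stores much of its water in fine pores and can be around −1,600 hPa at 60% of capacity. Worms may stop producing cocoons there without any fungicide.

1. Pack three samples per soil just as you will pack the vessels, and determine dry bulk density.

2. Saturate them. Using a suction table and pressure plate, record equilibrium water content at several points from pF 0 to 2.5 or higher.

3. Fit θ = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n) by least squares. Here θ is volumetric content, h is suction, θr and θs are residual and saturated contents, and α and n govern shape. Use a weighted sum of two curves if an aggregated soil fits badly.

4. Find the artificial soil's pF at 55% of capacity. This is your shared target, and it should be about 1.6 (−40 hPa).

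5. Read each soil's θ there and calculate w = θ × water density/dry bulk density. Each vessel needs 500 g × (w − current gravimetric content) of water, including the dosing solution. Expect roughly 65–80% of capacity in the agricultural soils, and document the departure from the guideline. If you cannot obtain curves, begin at 70%, or 75% for fine soil, and adjust by tensiometer.

6. Mix the fungicide into dry or barely moist soil. Add the remaining water vessel by vessel, because wet mixing causes compaction.

7. Check moisture, and preferably suction, in worm-free vessels after two days. Maintain water content within 10% of its target value.

Finish by comparing control juvenile counts, since pF 1.6 is a workable setting supported by few soils and is not an established optimum. Toxicity may still differ severalfold, probably through organic carbon and pH.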